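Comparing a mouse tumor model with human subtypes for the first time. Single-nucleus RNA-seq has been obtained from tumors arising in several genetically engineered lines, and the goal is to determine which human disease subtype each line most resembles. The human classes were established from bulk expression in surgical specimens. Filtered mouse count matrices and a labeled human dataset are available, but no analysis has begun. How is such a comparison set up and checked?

Train a classifier on the human subtypes and apply it to mouse pseudobulks, ideally from at least three tumors per line. Sum counts per tumor from malignant nuclei, since pooling all nuclei need not recreate bulk tissue and normal cells can skew the match. Convert to log CPM, and keep one-to-one orthologs. Center genes within each species, then correlate each tumor with human subtype centroids built from about 50 to 100 markers per class. Centering assumes a comparable subtype mix, so use a gene-pair classifier if the lines are all similar.

Cross-validate on the human data first, then check that replicate mice agree and that matches beat random gene sets. Malignant nuclei alone may not always work best, since bulk subtypes can reflect stroma, so run all nuclei too and check which cell types drive any disagreement. Compare the calls with each line's driver, and leave weak matches unassigned, because some subtype will always score highest.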